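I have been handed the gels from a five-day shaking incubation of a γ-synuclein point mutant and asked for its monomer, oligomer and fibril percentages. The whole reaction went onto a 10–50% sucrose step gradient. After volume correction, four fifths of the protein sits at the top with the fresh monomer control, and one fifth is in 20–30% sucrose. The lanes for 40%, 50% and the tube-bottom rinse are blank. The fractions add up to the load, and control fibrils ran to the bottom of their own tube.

Can I take these numbers as they stand? Trouble comes when protein reaches the deepest sucrose, where dense oligomers and fibrils can lie together. I would then need to pellet the fibrils in plain buffer at 100,000g for 30 minutes, quantify them, and run the supernatant on a gradient. But my dense layers and tube bottom are empty, and the load is accounted for, so there is nothing ambiguous to divide. The gradient alone is enough. I will report 80% monomer, 20% oligomer and no detectable fibrils, as defined by sedimentation.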